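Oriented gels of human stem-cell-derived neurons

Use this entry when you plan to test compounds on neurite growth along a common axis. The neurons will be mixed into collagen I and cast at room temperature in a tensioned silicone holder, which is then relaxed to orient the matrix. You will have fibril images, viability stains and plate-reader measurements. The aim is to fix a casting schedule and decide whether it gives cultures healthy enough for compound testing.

1. Load the ice-cold mixture at 40% stretch, since alignment gains little beyond about 30%.
2. Relax the holder at about five minutes, when short fibrils are present and free to turn. Waiting for a firm gel buckles them.
3. Allow 30 minutes at 37 °C to finish setting, then feed.
4. Do not approve cultures on an early stain. After a 30-minute room-temperature hold at 50% stretch, embryonic hippocampal neurons mostly look viable at two hours, yet few survive to day 3.

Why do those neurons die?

The cause has not been pinned down. Firm collagen may transfer harmful stress on relaxation, or the time spent without medium may injure them. Relaxing early reduces both exposures.

5. Inspect labelled fibrils before relaxation and after setting, because gelation speed varies. If alignment needs retiming, start with the earliest release that works.
6. Measure survival in your own line, since the loss isn't established for human neurons or 40% stretch. Include an unstretched control held just five minutes, as a longer wait could obscure deaths. Approve the schedule only on day 3 live/dead and metabolic results.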